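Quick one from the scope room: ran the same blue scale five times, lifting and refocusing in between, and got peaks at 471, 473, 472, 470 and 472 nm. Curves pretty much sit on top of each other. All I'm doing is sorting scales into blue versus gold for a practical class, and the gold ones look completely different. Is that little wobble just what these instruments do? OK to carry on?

Yes, that's normal, so carry on. Your readings span just 3 nm, which is very good repeatability when you're lifting and refocusing each time. You land on a slightly different patch at a slightly different tilt, and on a broad peak even a little noise nudges the highest point by a nanometre or two.

The difference between blue and gold is far larger than that, so one reading per scale is plenty, and you can sort the obvious ones by eye. Just keep them the same way up, since the two faces of a scale can look different, and save a blue and a gold spectrum as examples for the class.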